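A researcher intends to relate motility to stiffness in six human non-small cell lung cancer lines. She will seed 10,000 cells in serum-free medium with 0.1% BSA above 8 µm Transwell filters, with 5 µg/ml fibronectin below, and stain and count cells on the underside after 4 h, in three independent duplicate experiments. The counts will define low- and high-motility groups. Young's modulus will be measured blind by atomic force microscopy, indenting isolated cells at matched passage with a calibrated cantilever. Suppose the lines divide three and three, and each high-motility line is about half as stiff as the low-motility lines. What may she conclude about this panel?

Let's ask what the modulus calculation assumes. Contact models treat the sample as thick, uniform and elastic, whereas we have a thin, viscoelastic cell on a rigid dish. If the slower lines spread flatter, we could feel the dish and call them stiffer. However, indenting roughly 0.5 µm into a cell body 5–10 µm tall typically adds only tens of percent, much of it shared between lines. A twofold artefact would need very different heights or probing of thin edges. With consistent speed and indentation over the cell body, we have a sound comparative modulus.

Could the filter simply sort cells by size or softness? Cells must deform through 8 µm pores, and they must attach and crawl too, so all of these contribute to our count. That defines the kind of motility measured without invalidating it. Four hours without serum also leaves little room for proliferation to matter.

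She may therefore conclude that, in this panel, the lines that migrate more readily through pores towards fibronectin are about half as stiff under her measurement conditions. With six lines, this is a descriptive association. It does not establish that softness causes motility or that the pattern holds across lung cancers.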